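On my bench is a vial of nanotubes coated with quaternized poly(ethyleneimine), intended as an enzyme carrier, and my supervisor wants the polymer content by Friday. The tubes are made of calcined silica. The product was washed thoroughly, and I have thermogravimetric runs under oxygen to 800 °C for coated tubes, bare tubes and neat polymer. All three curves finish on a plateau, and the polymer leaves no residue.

The usual calculation assigns blank-corrected mass loss to polymer, and it overshoots if the coating makes the support burn too. That apparently happens with polyamines on oxidized carbon nanotubes, where I would use nitrogen analysis. My tubes are silica, though, and cannot burn, so the existing curves will do.

I will express each loss, L, as a percentage of dry mass, measured from the end of drying to the final plateau. Then polymer wt% = 100 × (L_coated − L_bare)/(100 − L_bare). That is the number I will hand in.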